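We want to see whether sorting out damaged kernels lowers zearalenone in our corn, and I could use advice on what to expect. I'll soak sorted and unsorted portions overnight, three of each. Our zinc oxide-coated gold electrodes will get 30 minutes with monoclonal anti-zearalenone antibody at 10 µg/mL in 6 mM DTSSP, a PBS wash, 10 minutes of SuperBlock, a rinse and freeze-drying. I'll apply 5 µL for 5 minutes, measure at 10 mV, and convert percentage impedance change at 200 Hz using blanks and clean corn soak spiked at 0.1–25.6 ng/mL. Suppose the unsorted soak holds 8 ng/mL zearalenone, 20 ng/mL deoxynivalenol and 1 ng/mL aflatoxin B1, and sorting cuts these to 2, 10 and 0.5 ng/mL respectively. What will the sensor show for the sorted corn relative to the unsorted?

The sorted corn should give a smaller percentage impedance change, converting to about 2 ng/mL against about 8 ng/mL for the unsorted, a reduction of roughly 75%. Both lie well inside your calibration range. The raw signal will not fall fourfold, because these sensors usually respond roughly to the logarithm of concentration.

The other two toxins also fall with sorting, so could they account for part of the drop? They would have to bind appreciably, but deoxynivalenol and aflatoxin B1 are structurally very different from zearalenone, and monoclonal antibodies against it mainly cross-react with close relatives such as the zearalenols. Even a generous 1% cross-reactivity for both would give about 8.2 and 2.1 ng/mL, still a 74% reduction. SuperBlock limits sticking to the electrode, and traces of these toxins are negligible beside the other dissolved corn material, which your spiked soak standards already account for.

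Across your three portions of each, expect the sorted soaks to read about a quarter of the unsorted.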